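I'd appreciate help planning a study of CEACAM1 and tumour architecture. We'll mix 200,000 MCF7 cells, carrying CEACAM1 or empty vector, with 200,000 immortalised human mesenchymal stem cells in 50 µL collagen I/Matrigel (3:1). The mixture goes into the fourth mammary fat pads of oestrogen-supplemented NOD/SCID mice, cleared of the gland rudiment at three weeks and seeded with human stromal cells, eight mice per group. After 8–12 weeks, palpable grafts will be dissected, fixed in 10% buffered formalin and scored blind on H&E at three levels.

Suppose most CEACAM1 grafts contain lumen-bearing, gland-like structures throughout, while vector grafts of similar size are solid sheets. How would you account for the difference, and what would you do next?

At three weeks, the mouse mammary ducts are still confined to the nipple end of the fourth fat pad. Removing that portion leaves fat and stroma without host epithelium, in which implanted cells can grow. In your grafts, MCF7 supplies the epithelium, while the matrix and mesenchymal cells provide support and signals for organisation.

Could the glands nevertheless be mouse ducts? That would require incomplete clearing or ingrowth from a neighbouring gland, which might explain an occasional patch in either group. It would not plausibly fill most CEACAM1 grafts at all three levels while sparing identically prepared controls, so it is not a credible explanation for this pattern.

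I would conclude that CEACAM1 promotes glandular organisation of MCF7 cells in this stromal setting. Similar graft sizes argue against the architecture being a by-product of growth. MCF7 normally expresses little CEACAM1, and restoring this adhesion molecule plausibly helps cells establish apical–basal polarity. Lumens could then open by separation of apical surfaces, death of inner cells lacking matrix contact, or both. H&E alone will not distinguish these routes.

Next, I would quantify lumens per epithelial area and the fraction of each graft that is glandular, treating the mouse as the experimental unit. On the existing blocks, stain for CEACAM1, ZO-1 or ezrin, and GM130 to assess polarity, along with Ki-67 and cleaved caspase-3. Earlier harvests or a 3D culture time course would be better for catching lumens as they form.

Then test the mechanism by comparing wild-type CEACAM1 with cytoplasmic-tail and adhesion-domain mutants at matched surface expression. Running CEACAM1 and vector cells with and without the human stromal cells will tell you whether the reorganisation needs that stromal partner.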